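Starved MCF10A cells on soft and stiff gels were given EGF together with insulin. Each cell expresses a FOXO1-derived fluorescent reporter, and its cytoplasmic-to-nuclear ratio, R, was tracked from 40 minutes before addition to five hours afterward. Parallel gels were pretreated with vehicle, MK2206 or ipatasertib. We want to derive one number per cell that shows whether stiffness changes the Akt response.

Phosphorylation moves the reporter out of the nucleus, whichever kinase is responsible. As a rough accounting, write the change from baseline as

ΔR_vehicle(t) ≈ A(t) + X(t),

where A depends on Akt and X does not. In this system A persists, while X appears upon stimulation and fades in about an hour. Because X is absent beforehand, baseline subtraction leaves it intact, and an early peak measures both terms.

Full Akt inhibition removes A, giving ΔR_inhibitor(t) ≈ X(t). Properly inhibited cells should thus rise briefly and then stay low. Dividing the population medians gives

f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t) ≈ X / (A + X).

The terms need not add exactly, so use f to choose a window. Where it remains near zero for both drugs, ΔR ≈ A. Check this on each gel type, since the timing may shift, and use one window valid for both. If that window opens at 90 minutes, each cell's score is

S = median R over 90-300 minutes − median R over the 40 baseline minutes.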